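Dear student,

Glance at mice with compressed spinal cords, and you would call the short-striding group the weaker. Yet those animals can be the better swimmers. They are more sensitive to pain, and probably walk gingerly, which gait analysis scores as weakness.

Similarly, biochemists detect a protein by how much it slows a fluorescent probe's tumbling. Leftover DNA and RNA raise that reading with no target present, probably by thickening the extract. Both measurements answer to two influences and credit one.

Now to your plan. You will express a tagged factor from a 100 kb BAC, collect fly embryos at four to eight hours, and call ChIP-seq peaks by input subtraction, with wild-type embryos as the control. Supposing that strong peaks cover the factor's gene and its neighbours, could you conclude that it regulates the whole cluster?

Your score also has a second influence, and whatever is rich in that will stand out undeservedly. Where the mice have pain and the extract has nucleic acids, you have extra copies of those very genes. Their reads align to the native locus, probably magnifying background into apparent binding. So even occupancy would be unproven.

The evidence is thin, but such peaks can fill a BAC's source interval despite both controls, exceeding a quarter of a short list. You cannot digest this nuisance away as a biochemist might. Exclude the entire interval, derive the motif from the remaining peaks, and restore only calls with independent support, such as a strong match near a distinct summit.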